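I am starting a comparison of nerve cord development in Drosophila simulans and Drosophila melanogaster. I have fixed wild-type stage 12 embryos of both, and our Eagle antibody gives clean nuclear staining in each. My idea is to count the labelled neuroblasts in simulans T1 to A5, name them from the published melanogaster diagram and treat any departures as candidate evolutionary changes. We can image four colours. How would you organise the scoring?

Correct your melanogaster baseline first. The classical diagram shows four Eagle-positive cells, but at stage 12 the thorax has a fifth, proposed to be NB3-4. It occupies the site expected of NB3-3, which lies just lateral to it. If simulans shares this arrangement, you would report a gained cell where the species actually agree.

1. Stain both species for Eagle, Msh, Engrailed and Deadpan, checking that each antibody works in simulans. Msh matters most, because Eagle, Engrailed and Runt cannot tell the two neighbours apart. Deadpan separates neuroblasts from their progeny.
2. Score melanogaster first, using embryos that have finished delamination. Keep to stage 12, as cell death lowers thoracic counts later.
3. Mark off the posterior, Engrailed-positive NB6-4 and NB7-3. State whether you count abdominal NB6-4, which is a glioblast. Three Eagle-positive neuroblasts should remain in each thoracic hemisegment and two in each abdominal one.
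4. Assign NB3-3 to the one lacking Msh, and verify it with Ems in a second stain.
5. Assign NB3-4 to the thoracic Msh-positive cell immediately medial to NB3-3. Of this pair, only NB3-4 should express Eyeless.
6. Assign NB2-4 to the Msh-positive cell lying anterolateral to NB3-3.
7. Check your totals against thirty for both sides of T1 to T3. Reinspect any thoracic set of four for overlooked or merged nuclei. The same embryo's abdomen should lack an Eagle-positive, Msh-positive neuroblast medial to NB3-3.
8. Apply the same scoring to simulans, treating five thoracic and four abdominal cells as a hypothesis to test in that species.

Even in melanogaster, support for the fifth cell is limited and its detection rate is unknown. Estimate that rate by hand in your own material before interpreting any absence in simulans. Finally, publish each cell's markers with its name, because other maps apply NB3-4 differently.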